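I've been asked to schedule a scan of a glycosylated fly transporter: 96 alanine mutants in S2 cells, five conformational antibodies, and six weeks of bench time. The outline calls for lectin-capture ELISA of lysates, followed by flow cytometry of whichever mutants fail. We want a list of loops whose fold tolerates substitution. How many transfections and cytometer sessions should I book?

The booking depends on which samples reach the second assay, and as written, only failures do. Every pass would rest on one way of preparing the sample. If a preparation conceals a defect, repeating it will conceal the defect again, and a follow-up confined to failures will never meet it.

Our product is a list of passes, all judged after the transporter has been dissolved out of its membrane and caught by its sugars. I know that a glycoprotein region can look almost untouched in that format while many of its mutants look misfolded in cells. Enrichment of a subset of molecules might explain it, but that is unproven. I can't say that our transporter will do this. If it does, I'll list a sensitive loop as tolerant, with excellent agreement between replicates.

So the ELISA passes need confirmation on membrane-associated protein, and I'll book for all 96. With five antibodies, that is five plates of fixed, permeabilized cells per round, plus tag staining and controls. Week one goes to titrating both assays into the linear range, aiming for a wild-type flow signal above five times background. Then I'll run three independent transfections, each split between the formats and each with its own cytometer day. In both, I'll flag adequately expressed mutants when all five antibodies fall below 50% of wild type. A loop goes on the list only if its mutants retain binding both ways.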